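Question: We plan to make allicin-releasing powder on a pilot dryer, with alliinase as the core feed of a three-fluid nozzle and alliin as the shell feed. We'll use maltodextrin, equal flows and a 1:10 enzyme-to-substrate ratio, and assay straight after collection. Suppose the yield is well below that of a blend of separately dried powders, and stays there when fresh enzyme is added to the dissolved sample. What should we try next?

Best answer: The natural suspect is enzyme cooked in the bigger chamber, but then fresh enzyme would bring the yield back.

Think about the period when both reactants are in one drop and still dissolved. Drying shuts chemistry down at the surface first and at the centre last. Because a small substrate diffuses readily, a centrally placed enzyme can go on being supplied until the very end.

In your scenario the alliin is already gone, probably converted in the wet core to allicin that doesn't last. Raising the enzyme loading would waste a pilot run. At laboratory scale, your arrangement loses over 20% relative to its opposite, although the inward diffusion is an inference, and a different dryer could change the penalty.

Your next move is to exchange the feeds, sending alliin through the inner channel and alliinase through the outer. Keep the 1:10 ratio and equal flows, and aim for an outlet no hotter than 50 °C. Run the original arrangement on the same day at the same settings, sealing both powders at once, because humid air also starts the reaction. Dissolve, wait an hour, and assay beside the blend. If channel assignment is responsible, the enzyme-outside powder should close much or all of the gap.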